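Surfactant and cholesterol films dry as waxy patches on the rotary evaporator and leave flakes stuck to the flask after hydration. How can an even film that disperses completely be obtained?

The likeliest cause is solvent coming off too quickly from too much material, leaving thick patches that hydrate poorly. Aim for about 50 to 100 mg of total surfactant and cholesterol in a 100 mL round-bottom flask, fully dissolved in 10 mL of chloroform or 2:1 chloroform/methanol. Rotate at around 150 rpm in a 40 °C bath, starting near 500 mbar and lowering the pressure gradually so that the solution never boils. Use a clean, dry flask and dry solvent, since water also makes films patchy.

Residual solvent is the next suspect, especially if the film is tacky. Once it looks dry, give it 30 minutes at full vacuum, then at least two hours, or overnight, in a vacuum desiccator.

Even a good film will flake if hydrated too cold. For Span 60, preheat both buffer and flask to 60 to 65 °C, add 5 to 10 mL, and rotate without vacuum for 45 to 60 minutes. A few 3 mm glass beads help enormously in lifting the film, and a few minutes of warm bath sonication usually clears the rest.

If residue persists, check the composition. Cholesterol above about 50 mol% tends to crystallise out, so try 30 to 40 mol%. The appearance is your quickest guide: ridges and bare areas suggest poor evaporation, soft flakes that disperse on reheating suggest cold hydration, and angular plates under the microscope suggest cholesterol. Span films are naturally somewhat waxy and cloudy, so judge them by how well they disperse.

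You can rescue a patchy dry film by redissolving it and evaporating again. If films remain troublesome, dissolve the components in warm ethanol, inject slowly into at least ten volumes of stirred buffer at 60 °C, and dialyse away the ethanol.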